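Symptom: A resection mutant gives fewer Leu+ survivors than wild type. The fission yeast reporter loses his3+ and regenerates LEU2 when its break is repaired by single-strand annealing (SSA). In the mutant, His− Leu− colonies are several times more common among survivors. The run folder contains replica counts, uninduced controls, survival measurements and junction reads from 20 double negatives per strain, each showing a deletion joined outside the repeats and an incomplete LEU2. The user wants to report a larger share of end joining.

Diagnosis: The assay is working, and the usual interpretation applies.

An excess of double negatives misleads when colonies have rebuilt LEU2 but do not grow on the selective replica. Growth scoring then files real SSA events under end joining. That possibility matters in resection or chromatin mutants whose double negatives are known only by phenotype. In this run, the junction reads already show end joining in both strains, and the incomplete gene explains the leucine requirement.

Action: Score the plates normally.

1. Divide His− Leu+ colonies by all colonies to obtain the SSA share.
2. Divide His− Leu− colonies by all colonies to obtain the share repaired by end joining with marker loss.
3. Correct both for uninduced background, and compare strains across independent cultures.
4. State how many junctions were read, since a sample cannot exclude rare products of another kind.

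No colonies need reclassifying. Report the increased share of end joining among survivors, and show survival beside it, because a share can rise without any increase in events per cell plated.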